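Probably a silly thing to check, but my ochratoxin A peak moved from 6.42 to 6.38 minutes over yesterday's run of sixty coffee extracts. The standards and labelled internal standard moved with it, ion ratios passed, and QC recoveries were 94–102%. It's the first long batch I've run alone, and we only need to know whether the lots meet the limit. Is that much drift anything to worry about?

No, that drift is nothing to worry about. A shift of 0.04 minutes is 2.4 seconds, or about 0.6%, comfortably inside the commonly used tolerance of ±0.1 minutes. Small changes in temperature, mobile phase or the column surface easily do that over sixty coffee extracts. Your standards and labelled internal standard moved with the peak and the ion ratios passed, so identification is sound, and recoveries of 94–102% support the quantification.

There is no need to rerun anything, so you can finish the batch as usual:

1. Note the retention range in the batch record, alongside the tolerance in your SOP.
2. Compare each lot with the limit for that type of coffee, since roasted and soluble coffee can have different limits. If the labelled standard went in before extraction, the results are already corrected for recovery.
3. For any result near the limit, apply your laboratory's usual decision rule for measurement uncertainty.

Give the column its normal wash, and run the next long batch the same way.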